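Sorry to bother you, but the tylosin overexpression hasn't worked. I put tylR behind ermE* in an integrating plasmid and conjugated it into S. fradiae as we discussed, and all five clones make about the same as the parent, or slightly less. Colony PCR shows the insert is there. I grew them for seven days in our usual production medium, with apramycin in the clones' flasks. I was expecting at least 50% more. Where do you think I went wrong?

You may have done nothing wrong with the construct. My first suspect is the apramycin, because only the clones received it, and selection can depress production even in resistant strains. An integrated vector is normally stable enough to ferment without it.

These are the possibilities in the order I would pursue them:

1. Apramycin may be masking a gain. Repeat with three clones, the parent and ideally an empty-vector exconjugant, in triplicate, omitting antibiotic from both seed and production cultures. Match the inocula and measure titer and biomass on days 3, 5 and 7. The empty vector will show whether integration itself costs production.

2. The extra tylR may be poorly expressed, since colony PCR only shows that it is present. Sequence the cassette and check the start codon and ribosome binding site, as some ermE* vectors supply none. Save mycelium at about 48 and 72 hours for RT-qPCR of tylR and a target such as tylGI. If tylR RNA has not risen, try a stronger promoter such as kasOp*. If it has risen but the target has not, suspect poor translation or an already saturated response.

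3. TylR may not be limiting in your strain and medium, especially if the parent is an improved producer. Higher biosynthetic transcripts without more product would point to precursor supply. Try extra oil or methyl oleate, or a small propionate feeding trial once production begins.

4. The extra material may be accumulating as intermediates. Check your existing chromatograms for macrocin, and also for desmycosin and relomycin. If macrocin has risen, the final methylation is limiting, and adding tylF is the logical next step.

I would look at the chromatograms and the cassette design today, then run the antibiotic-free comparison before rebuilding anything. At harvest, plate without selection and patch about 50 colonies onto apramycin to confirm that the construct stayed in.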